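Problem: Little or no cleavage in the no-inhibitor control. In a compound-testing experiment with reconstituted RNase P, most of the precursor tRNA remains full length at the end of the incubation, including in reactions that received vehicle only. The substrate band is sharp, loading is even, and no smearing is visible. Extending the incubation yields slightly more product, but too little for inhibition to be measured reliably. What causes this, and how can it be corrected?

The likeliest cause is too little active holoenzyme, usually because the RNA subunit is misfolded or poorly assembled with the protein. Heat the RNA without magnesium for three minutes at 95 °C, cool, add buffer containing 10 mM MgCl2, and incubate for 15 to 30 minutes at 37 °C. Add equimolar protein and allow ten minutes for assembly. Refold the substrate separately.

The vehicle may also be inhibitory. DMSO levels tolerated with a minihelix in high magnesium and salt can suppress pre-tRNA cleavage in milder buffer. The limit varies and can be 1 to 2% or less, so titrate it in your own assay. If you need more than it tolerates, concentrate the stocks or dissolve fresh compound in PEG 200, checking solubility and titrating that too.

Another common cause is insufficient free magnesium, through a buffer error or EDTA carried in with the RNA. Make fresh buffer and titrate MgCl2 from 5 to 20 mM. Otherwise, a subunit may have deteriorated. Use fresh aliquots in low-binding tubes.

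To distinguish these in one experiment, test refolded enzyme in fresh buffer with and without vehicle, alongside the bacterial RNA subunit alone in 100 mM MgCl2 and 1 M ammonium acetate, where it needs no protein. Cleavage only in high salt points to the protein or assay buffer. Cleavage only without vehicle implicates the solvent. If nothing cleaves, check the RNA subunit on a denaturing gel, try a proven substrate batch, and remake whichever is faulty.

Before returning to compounds, titrate enzyme over a time course in the final solvent and choose conditions giving about 15 to 20% cleavage within the linear range.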